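When does an experiment start, as far as the cell is concerned? I've been reading that sealing a recording pipette onto a cultured neuron mechanically sets off a calcium wave. Some neighbours become more excitable for minutes, so early recordings exaggerate their natural firing.

Likewise, cells are starved of serum to quieten the background in receptor assays. Starvation can also deplete their own growth factor, which is probably why their self-stimulation vanishes. Added factor still works, so the positive control gives no warning. In both cases, the cell reacts to the preparation, and its reaction gets recorded as its normal state.

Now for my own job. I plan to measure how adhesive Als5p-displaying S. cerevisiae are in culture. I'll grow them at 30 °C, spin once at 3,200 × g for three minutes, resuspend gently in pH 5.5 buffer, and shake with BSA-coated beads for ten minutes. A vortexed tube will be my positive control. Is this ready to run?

Here too I disturb living cells just before asking how they ordinarily behave. My spin corresponds to the pipette, since Als5p responds to force, probably by clustering into strongly binding patches. My vortexed tube corresponds to the added growth factor: washed cells can still be activated further, so the control could work perfectly while my baseline reads high.

So it isn't ready. One pelleting with gentle resuspension can raise initial binding about 1.7-fold, without vortexing. I'll grow the cells in medium buffered at pH 5.5, read density on an aliquot that I discard, swirl, and slowly pipette 1 mL straight into each assay tube. If I ever need another buffer, I'll rehearse the exchange with the culture's own medium, and accept it only if binding matches that of never-centrifuged cells.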